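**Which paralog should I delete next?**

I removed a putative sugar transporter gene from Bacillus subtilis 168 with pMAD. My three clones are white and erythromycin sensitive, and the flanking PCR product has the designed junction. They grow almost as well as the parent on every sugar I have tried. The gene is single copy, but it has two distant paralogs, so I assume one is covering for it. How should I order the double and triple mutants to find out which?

**Best answer**

Most people would start by deleting the closer paralog. That assumes the first gene is gone, which your data do not yet show. During pMAD construction, a clone can acquire a copy of the target elsewhere, even from a single-copy parent. Your junction describes the native locus, and color and sensitivity describe the vector. A displaced copy can escape all three and, if expressed, could look just like redundancy.

I would work in this order.

1. Colony-purify all three clones and prepare fresh DNA.
2. Design two primers lying wholly inside the deleted sequence. Keep them off the homology arms, any retained coding ends and anything shared with the two paralogs.
3. Run this PCR on each clone, on the parent and without template. Also amplify an unrelated locus from each clone's DNA, since a bad preparation gives a blank lane too.
4. Make sure your flanking primers sit outside the arms, and confirm plasmid loss with a backbone PCR.
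5. Accept a clone only if it also lacks the internal product, with the parent and unrelated locus positive and the no-template lane empty. An internal band could mean a displaced copy, a mixed culture or contamination. Restreak, retest fresh DNA and discard clones that stay positive.
6. Repeat the growth tests with accepted clones. If they still grow normally, redundancy is worth pursuing, so build both doubles in parallel and then the triple. Run the same checks after each deletion, and reconfirm every deletion in the final strain.

The evidence for displaced copies is only a brief observation, with no frequency or proof of expression, so your clones may well be fine. An afternoon of PCR will test that before you build three more strains on the assumption.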